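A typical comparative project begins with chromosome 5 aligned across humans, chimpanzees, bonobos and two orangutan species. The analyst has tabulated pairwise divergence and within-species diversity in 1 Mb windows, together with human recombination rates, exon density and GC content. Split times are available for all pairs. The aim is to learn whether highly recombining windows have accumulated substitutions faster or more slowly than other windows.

One covariance for the entire chromosome can give the wrong sign for its interior. Ape chromosome ends recombine heavily and diverge roughly 5% faster, probably in part through GC-biased gene conversion. Removing them can turn a positive, rising trend into a negative, falling one.

For divergence d, feature X, substitution rate k and split time T,

Cov(d, X) ≈ Cov(ancestral diversity, X) + 2T·Cov(k, X).

With recombination as X, linked selection tends to make the first term positive, but only the second accumulates. Provided that recombination and gene positions are broadly conserved, proceed as follows.

1. Draw divergence profiles for progressively older splits, and look for increasingly upturned ends. If the fast regions lie elsewhere, trimming the ends is inappropriate.
2. Calculate every pair's covariance twice, once with all windows and once with the middle half. This is the decisive step. Try several cutoffs near the start of the upturn to confirm the sign.
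3. Graph both sets against T, and read each slope as 2·Cov(k, X). Avoid correlation, whose denominator also grows with time.
4. Compare the change with the diversity–recombination covariances of the living species. If it is far greater, large ancestral populations are an unlikely explanation.
5. Repeat with exon density, for which constraint predicts an increasingly negative covariance. Check whether adjusting for exon density or GC content removes the recombination trend.
6. Bootstrap genomic blocks, applying each draw to all pairs. Pairs spanning the same ancestral node are nearly duplicates.

Give the interior and whole-chromosome results separately. A negative, declining interior covariance indicates slower substitution where recombination is higher, as expected if purifying selection works better there. That remains an interpretation, since trimming leaves some gene conversion and does not exclude mutation rate variation. Laboratories have obtained mixed results, so verify the pattern on each chromosome you analyze.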